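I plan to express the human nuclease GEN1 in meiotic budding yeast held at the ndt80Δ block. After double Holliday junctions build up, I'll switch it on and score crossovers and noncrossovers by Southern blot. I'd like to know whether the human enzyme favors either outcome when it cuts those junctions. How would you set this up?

Run an uninduced culture through your induction window first. Continuing DNA breakage skews yeast Yen1ON's products toward crossovers at HIS4::LEU2, so check that risk for GEN1. If products stay flat and breaks are near background, proceed as planned.

Otherwise, let junctions form in a REC104-FRB anchor-away strain, stop new breaks in half the culture with rapamycin, and induce an hour later. Keep uninduced controls for both halves, confirm that rapamycin alone gives a plateau, and compare what induction adds. Credit the stored junctions only with bias that survives shutdown.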